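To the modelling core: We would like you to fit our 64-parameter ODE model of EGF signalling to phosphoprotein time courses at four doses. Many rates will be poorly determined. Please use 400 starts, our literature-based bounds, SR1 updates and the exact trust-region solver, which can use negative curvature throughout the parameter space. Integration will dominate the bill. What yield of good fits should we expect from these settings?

Thank you for the details. One thing affecting the yield is that these settings let an estimated quantity direct the search without much restraint. An optimizer cannot distinguish a real opportunity from a flaw in its estimate, and the more completely it optimizes, the more it may act on both.

In your job, SR1 supplies the estimate, and its negative eigenvalues look like opportunities. They need not point toward any useful descent in the real likelihood. You could therefore receive fewer good fits than you hope, and conclude that the network is harder to calibrate than it is.

We can't give a percentage in advance, but the exact solver may well return fewer successes per gradient evaluation than a two-dimensional solver, probably because it is more exposed to such errors. Other groups report mixed outcomes, so we suggest checking on your model first.

The alternative minimizes the same quadratic, within the same radius, over the plane of the scaled gradient and Newton direction. Where the scaled Hessian is indefinite, the eigenvector of its most negative eigenvalue replaces the Newton direction. We would run both solvers from the same hundred starts and record how often that matrix is indefinite. You would receive the number of runs within two negative log-likelihood units of the best from either solver, and that number per gradient evaluation. The remaining 300 starts should use the plane unless those figures clearly favour your original setting.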